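Laboratory stocks accumulate changes that nobody chose, and experiments get the credit for their effects.

The liver cancer line HepG2 makes almost no RNA for the normally widespread enzyme NSD1. Someone who knocks it down and sees nothing may conclude that other enzymes compensate, when there was probably little to remove.

A viral mutant and its repaired control can be correct at the target gene yet differ at many other sites after passage. Their behaviour is then attributed to the one change that was checked.

**Apply the idea**

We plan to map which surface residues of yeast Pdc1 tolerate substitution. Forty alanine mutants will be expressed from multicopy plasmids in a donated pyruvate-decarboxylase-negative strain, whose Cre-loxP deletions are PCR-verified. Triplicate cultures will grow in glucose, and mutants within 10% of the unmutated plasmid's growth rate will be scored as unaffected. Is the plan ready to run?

| Stock | Taken on trust | Possible false conclusion |
|---|---|---|
| HepG2 | The target is expressed | The enzyme is redundant |
| Virus pair | Other genes match | The edit explains the difference |
| Donated yeast | Only decarboxylase limits growth | Damaging substitutions are harmless |

PCR verifies only the deleted sites. A defect elsewhere, possibly a rearrangement from marker recycling, can restrict mutants and control to the same low rate.

The plan needs evidence that unmutated PDC1 restores growth toward that of true wild type. Measure the parent, empty-vector host and PDC1 host in the assay medium. Divide the rescued rate by the parent's, treating 0.7 as promising and 0.3 as a warning, without making either a cutoff. If recovery is poor, recreate the PDC5, PDC6 and PDC1 deletions with Cas9 in a healthy strain, and repeat the controls before scoring any mutant.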